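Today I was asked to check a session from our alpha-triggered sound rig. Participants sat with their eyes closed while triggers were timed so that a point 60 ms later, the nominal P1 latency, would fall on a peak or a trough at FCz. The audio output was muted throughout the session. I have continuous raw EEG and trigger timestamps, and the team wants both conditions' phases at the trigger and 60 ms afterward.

My first question is whether anything after the trigger could distort the estimate. A zero-phase alpha filter draws on about 200 ms of past and future signal. When a sound evokes a strong response, that response probably spreads backward, and conditions that were opposite at onset can look nearly alike 60 ms later despite accurate targeting.

That requires an evoked response, however, and this session was muted. Nobody heard anything, so these are stimulus-free data. Ordinary zero-phase filtering with a Hilbert transform is suitable, and I'll use it.

1. I'll remove the 1/f trend from each participant's eyes-closed spectrum and locate the alpha frequency f.
2. I'll work out the intended trigger phase as (desired later phase − 360° × f × 0.060) modulo 360°, counting peaks as 0°. At 10 Hz, that gives 144° for the peak condition and 324° for the trough condition.
3. I'll band-pass the continuous recording from 0.75f to 1.25f, forward and backward, and apply the Hilbert transform. I'll leave out triggers near artifacts or the ends of the recording.
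4. I'll read the analytic signal's angle at each trigger and again 60 ms later.
5. I'll score the targeting by taking the mean of exp(i × (measured − target)) at the trigger, with angles in radians. Its direction gives the bias and its magnitude gives the consistency.
6. I'll report each condition's circular mean at both times, along with the separation between conditions.

If the rig is working, I expect the means to stay roughly half a cycle apart, with somewhat more scatter at the later time because alpha frequency wanders. If they don't, I'll inspect the timestamps, the frequency settings and the strength of each person's alpha.

My report will say that these values describe the rig's timing against spontaneous alpha. They cannot tell us how an audible sound would affect the rhythm.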